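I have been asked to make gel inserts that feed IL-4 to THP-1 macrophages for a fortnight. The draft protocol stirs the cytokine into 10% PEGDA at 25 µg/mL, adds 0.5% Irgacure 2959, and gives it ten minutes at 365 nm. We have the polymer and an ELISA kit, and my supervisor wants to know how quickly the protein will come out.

Only 25 µg/mL of protein would be sharing that solution with an active photoinitiator. With so little exposed to radicals, I could detect next to no release, so the IL-4 must go in afterwards. I will cure empty inserts with 5% sulfopropyl acrylate potassium salt, giving the cationic cytokine something to cling to. After five days of washing, sterilisation and three rinses, each gets a day at 37 °C in five times its volume of 2 µg/mL IL-4. I will assay the leftover liquid to establish uptake, then follow release against that figure.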